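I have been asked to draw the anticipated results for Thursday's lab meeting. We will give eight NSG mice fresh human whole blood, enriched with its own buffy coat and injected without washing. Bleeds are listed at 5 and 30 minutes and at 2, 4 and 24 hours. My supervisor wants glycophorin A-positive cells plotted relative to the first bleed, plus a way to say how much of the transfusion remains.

Human cells are already partly out of an NSG mouse's circulation by 5 minutes. With our preparation, that puts my reference point in the trough. If I drew a dip followed by partial recovery, I would be placing an event on the graph that happened before it starts.

So my line should leave 100% heading upward, stand above it at 2–4 hours, and end near zero the next day. I will mark the height as uncertain. The evidence comes from one laboratory, and release of sequestered cells is only the likely explanation.

That graph cannot tell us what share of the dose remains. For that I need about 20 µl of washed, verifiably fluorescent mouse red cells in each inoculum. I will measure human cells per tracer cell before injection, then divide each bleed's ratio by that starting ratio. This goes beside the raw and normalized plots.

I will also request closely spaced pilot bleeds from 1 minute to see the trough directly. A flat tracer while human cells climb would support real return.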